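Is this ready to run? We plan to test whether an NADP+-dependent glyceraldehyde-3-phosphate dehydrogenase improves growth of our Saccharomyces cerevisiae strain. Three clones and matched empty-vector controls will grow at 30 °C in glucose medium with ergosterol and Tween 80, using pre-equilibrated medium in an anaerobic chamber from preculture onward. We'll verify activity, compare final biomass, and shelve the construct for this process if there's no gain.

Best answer: You're using growth to judge an added electron supply, which can mislead when those electrons also cause injury. In aerobic yeast on formate, an NADPH-generating enzyme can raise reactive oxygen species enough to offset its benefit. Experience varies between labs, so anyone in that position should check both strains with and without an antioxidant.

However, making superoxide and peroxide that way requires oxygen, and your cells will have none from preculture onward. There is no such cost for a scavenger to remove.

Go ahead as written. Match the inocula, confirm activity and compare biomass across clones. If an active enzyme gives no gain, shelving it for this process is reasonable.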